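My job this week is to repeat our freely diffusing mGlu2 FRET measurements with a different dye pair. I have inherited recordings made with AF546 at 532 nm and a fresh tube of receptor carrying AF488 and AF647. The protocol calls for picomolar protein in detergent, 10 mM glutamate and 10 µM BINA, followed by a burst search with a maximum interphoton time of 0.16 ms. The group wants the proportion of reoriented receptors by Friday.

What catches my eye is 10 µM BINA sharing a tube with a donor that needs 488 nm light. That amount is fine at 532 nm, but under the bluer laser BINA brightens the background. The pharmacology has not changed, yet single receptors could become hard to pick out, and I cannot subtract my way back to events the search has missed.

So I will start at 1 µM and leave glutamate at 10 mM. This combination is reported to give recognizable bursts along with full reorientation. An equal volume of stock at one tenth the strength will match the old solvent content.

The background has only been described qualitatively on one setup, and 1 µM may not be optimal on ours. My search threshold is roughly 1/0.16 ms, or 6 kHz, so I want protein-free blanks, with and without BINA, well under that at working power.

I also need to see the same active fraction at 1 and 10 µM on the AF546 reorientation sensor. A closure sensor would not settle this, because glutamate already closes most domains without BINA. Friday's figure will show populations, each labeled with its dose.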